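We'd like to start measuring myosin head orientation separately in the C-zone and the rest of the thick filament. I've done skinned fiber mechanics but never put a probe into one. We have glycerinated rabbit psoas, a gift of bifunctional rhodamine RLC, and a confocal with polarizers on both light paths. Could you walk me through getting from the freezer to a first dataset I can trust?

Get whole A-band polarization working first, then attempt the zones.

1. Dissect single fibers in cold relaxing solution, mount at about 2.4 µm, and record maximal force.
2. Confirm the probe's attachment sites with the donor, since they determine what the angles mean.
3. Wash out ATP, record sarcomere length, and exchange with about 0.5 mg/mL RLC in EDTA rigor buffer for 30 minutes at 30 °C.
4. Wash in relaxing solution and restore troponin and troponin C. Aim for at least 85% of initial force, and measure replacement by gel.
5. Inspect labeling along the A-band. Exchange in rigor tends to favor heads outside overlap, probably through easier access, brightening the center at longer lengths. This may not hold in every preparation, so compare two exchange lengths.
6. Calibrate channel sensitivity with free dye and account for polarization mixing by the objective. Collect all four parallel and perpendicular combinations near the fiber surface at low power. Read orientation from the intensity-normalized order parameter P2.
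7. Check that relaxation and rigor give clearly different, reversible ratios.
8. Fit M-line-aligned profiles with a model blurred by your measured bead image, allowing labeling to vary between zones, since blur weights them by brightness. Refit with uniform labeling to check that P2 barely changes. The C-zone lies roughly 0.2 to 0.5 µm from the center, near your resolution limit.

Start with five or more fibers, treating each as one replicate. If blur dominates, switch to myofibrils, which give cleaner images but harder mechanics.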